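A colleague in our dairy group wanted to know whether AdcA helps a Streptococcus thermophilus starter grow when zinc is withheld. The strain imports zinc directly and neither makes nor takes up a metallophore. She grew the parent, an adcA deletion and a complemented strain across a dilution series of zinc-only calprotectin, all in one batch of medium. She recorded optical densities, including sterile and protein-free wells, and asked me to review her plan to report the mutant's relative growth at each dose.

Most people would normalize each strain to its untreated control and read the mutant's shortfall as the importer's contribution under zinc restriction. Here that is the right analysis.

The reading becomes doubtful in bacteria that also obtain zinc through a broad-spectrum metallophore, such as staphylopine. The zinc-only variant leaves manganese and iron available, and limited evidence suggests that they hamper that second route, making the direct importer look more important than it is against native calprotectin. Her starter has no metallophore route to hamper. The variant suits her question about zinc, and she can proceed with the plates she has.

1. She should confirm from her records that calcium, background metals, inoculum and reading time were the same for all three strains.

2. She should subtract the matching sterile blank from every reading, then check that the doses take the parent from unaffected to strongly inhibited. Doses at which the parent is barely above the blank will give unstable ratios and should be flagged.

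3. For each strain and dose, she should calculate R = (density with protein)/(density without). This allows for any difference in how well the strains grow untreated.

4. She should calculate the defect as 1 − R(mutant)/R(parent). Zero means that the strains are equally sensitive, while values approaching one mean that the mutant is far more sensitive. Each dose gets its own value, with uncertainty estimated from independent cultures.

5. She should repeat the calculation for the complemented strain. A return toward zero would tie the defect to the loss of adcA.

Her report should name the variant, the doses and the medium, since the size of any defect depends on those conditions. If the mutant falls behind and complementation restores it, she can conclude that AdcA supports this starter's growth when zinc is withheld. I recommend going ahead as planned.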